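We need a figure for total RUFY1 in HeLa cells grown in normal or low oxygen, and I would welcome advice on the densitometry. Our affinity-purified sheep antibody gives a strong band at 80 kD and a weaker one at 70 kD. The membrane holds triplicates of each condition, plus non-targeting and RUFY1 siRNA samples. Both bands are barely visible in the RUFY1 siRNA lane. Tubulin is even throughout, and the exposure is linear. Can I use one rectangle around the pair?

Yes, one rectangle will work. Pooling becomes a problem if part of the signal stays behind when RUFY1 is depleted, because that constant portion drags every fold change toward one. Santa Cruz sc-398740 has such a band at 70 kD in HeLa lysate, but that behavior belongs to that reagent. With your sheep antibody, the siRNA removes both bands, which supports reading them as the long and short isoforms.

Make the rectangle tall enough to enclose the pair and copy it to every lane. Choose an empty patch in each lane for background. On an image with light bands and a dark field, subtract the patch's mean intensity from the rectangle's mean and multiply by the rectangle's area. Do the same for tubulin and take the ratio. Finally, divide every ratio by the average for your three normal-oxygen samples.

Plot the individual replicates as total RUFY1, and show the siRNA lanes in the figure so readers can see why both bands were counted.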